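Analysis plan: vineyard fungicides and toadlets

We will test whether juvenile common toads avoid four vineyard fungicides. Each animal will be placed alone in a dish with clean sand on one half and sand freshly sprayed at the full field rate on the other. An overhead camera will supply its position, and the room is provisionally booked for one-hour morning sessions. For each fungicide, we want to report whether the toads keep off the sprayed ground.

The booking must be extended so that each animal is recorded for about 24 hours. Juvenile common toads spend roughly half of the first hour on products that they clearly avoid over a day, even after 15 minutes of acclimatization. Their full-day share on those products is typically a quarter or less. Morning sessions could therefore make an avoided fungicide look neutral.

1. We will first run untreated arenas to check for side bias. Arenas will be 20 cm across, with a 2.5 cm boundary strip excluded from scoring.

2. We will film each test through the day and night, using infrared in the dark.

3. We will score one position every 15 minutes. This keeps group mean occupancy within about one percentage point of continuous tracking, although a borderline effect can lose significance.

4. For each animal, we will calculate occupancy as 100 × treated time / (treated time + clean time), with counts of scored positions standing in for time.

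5. For each fungicide, we will compare the animals' values with 50% using a Wilcoxon signed-rank test, controlling the false discovery rate across the four products.

6. We will follow up nonsignificant trends, trying more animals first. Individuals vary so widely that a group typically spending a third of the day on treated sand can miss significance. Some formulations show no avoidance even over a day, so that is also a possible outcome.

7. If a recording ends early, any null result will be described as no avoidance detected within the recorded window. A confidence interval from that window puts no limit on later avoidance, so we will repeat the test at full length.

The verdict on each fungicide will rest on its full-day occupancy.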